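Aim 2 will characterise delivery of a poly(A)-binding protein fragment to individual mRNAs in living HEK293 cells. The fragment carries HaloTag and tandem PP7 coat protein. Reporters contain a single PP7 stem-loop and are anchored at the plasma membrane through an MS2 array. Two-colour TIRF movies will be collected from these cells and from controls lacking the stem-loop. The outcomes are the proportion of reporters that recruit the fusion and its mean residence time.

Conventional slow imaging with gap closing assumes minutes of binding, but in cells PP7 coat protein can leave within seconds and be replaced, so separate visits would merge. We will therefore fit dwell from sparsely labelled movies with frames at most 0.3 s apart, minimal bridging and no added duration cutoff. Signal loss on visible RNA will count as dissociation if dwell is insensitive to laser power and shortens on a weakened loop. Separately, recruitment will mean at least one 8 s colocalisation in 5 min, imaged every 2 s. A pilot will check these timings for our fusion.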